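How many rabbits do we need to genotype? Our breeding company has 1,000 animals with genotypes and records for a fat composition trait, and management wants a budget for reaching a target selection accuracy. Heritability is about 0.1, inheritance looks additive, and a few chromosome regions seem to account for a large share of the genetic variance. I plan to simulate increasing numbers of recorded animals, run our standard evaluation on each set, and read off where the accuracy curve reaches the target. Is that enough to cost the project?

Work out first how many QTL plausibly underlie the trait, because that largely determines which model's curve you should budget from. Simulate 50, 100 and 5,000 QTL, compute each locus's variance as 2p(1−p)a² from its frequency p and effect a, and compare the share in the top regions with your own estimate. Remember that top hits tend to be overestimated.

If about 50 fits, a curve for GBLUP alone could make you buy more genotypes than necessary. GBLUP puts the same prior variance on every marker, so it barely benefits when QTL are few. A tuned random forest does benefit and can overtake it on a wholly additive trait, especially with 1,000–2,000 animals and a heritability like yours. With more QTL, the forest's curve sinks while GBLUP's stays about where it was.

Then build the budget this way.

1. Cross the QTL numbers with 1,000, 2,000, 5,000 and 10,000 rabbits and heritabilities of 0.1 and 0.5, keeping smaller locus and animal sets inside larger ones.
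2. Include GBLUP, a forest and Bayesian variable selection, which can also use sparsity. Tune them on a replicate you then set aside.
3. Fit all three to 20 common replicates, and correlate predictions with true breeding values in a later generation.
4. Report paired differences from GBLUP with standard errors, scenario by scenario.
5. Regress true on predicted values. A forest's slope usually exceeds one, so rescale its predictions before putting them into an economic index.
6. Cost the smallest reference that reaches your target in the plausible scenarios, and show the polygenic GBLUP figure as a fallback.

Do not promise big savings, since the forest's margin is modest. The thresholds rest on one simulation design, and a benefit for major genes plus a polygenic background is untested, so simulate that mixture if it resembles your trait.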